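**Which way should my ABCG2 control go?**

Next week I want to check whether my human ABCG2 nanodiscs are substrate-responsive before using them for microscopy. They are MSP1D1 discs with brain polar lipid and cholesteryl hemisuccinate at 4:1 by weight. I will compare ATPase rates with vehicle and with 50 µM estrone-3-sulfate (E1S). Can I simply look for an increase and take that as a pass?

**Best answer**

Yes, an increase is the right thing to look for. The substrate that causes confusion in this formulation is topotecan. At 50 µM it brings the disc rate down, despite being transported and despite stimulating ABCG2 in liposomes. That is why an unknown compound that slows these discs needs a liposome retest and an uptake measurement before anyone calls it an inhibitor.

You are adding 50 µM E1S, which stimulates ABCG2 in exactly these discs, even with their high basal activity. You also have no unknown to classify, so those extra experiments are unnecessary.

Take both sets of reactions from the same disc stock and keep the solvent equal. Running them at 37 °C with 2 mM ATP and 10 mM MgCl₂ will do. Subtract a blank without protein, take slopes while phosphate release is still linear, and compare E1S with vehicle across replicates.

If there is no rise, check the reagents and the preparation. If the rise clearly exceeds the replicate scatter, call the discs substrate-responsive and go on to microscopy.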